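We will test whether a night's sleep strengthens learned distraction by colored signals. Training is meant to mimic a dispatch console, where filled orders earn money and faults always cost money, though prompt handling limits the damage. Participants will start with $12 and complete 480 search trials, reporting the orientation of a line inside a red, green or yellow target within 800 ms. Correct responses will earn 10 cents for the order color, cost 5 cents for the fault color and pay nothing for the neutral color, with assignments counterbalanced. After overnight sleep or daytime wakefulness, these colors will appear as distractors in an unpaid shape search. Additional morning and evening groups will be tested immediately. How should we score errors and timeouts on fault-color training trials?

A correct response to the fault color costs 5 cents. If errors or timeouts were free, participants would do best by withholding responses, and the color could become a signal to disengage. Both kinds of failure must cost more than success, and they should cost the same, so that neither becomes a cheap escape.

The penalty also sets how much a correct response is worth. Assuming missed orders pay nothing, handling an order gains 10 cents. A 10 cent penalty would make handling a fault worth only 5, whereas a 15 cent penalty makes the incentives equal.

That means the fault color signals a chance to limit damage as well as a certain loss. This would muddy a claim about pure punishment learning, but the intended console works exactly that way, and the question is whether sleep strengthens the resulting distraction. I see no reason to remove it.

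Penalties also drain the starting balance. With 160 trials per color and 80% accuracy, orders earn $12.80 and faults cost $11.20, leaving $13.60. At 60% accuracy, the final balance is $7.20, and it reaches zero only at about 38%, so bankruptcy should be rare. The deadline could encourage last-moment guesses, but guessing is right only half the time, so finding the target still pays. Counterbalancing handles differences in color salience, and the immediate groups address time of day. The unpaid test may weaken the learning, but both delay groups face that equally.

I would charge 15 cents in total for every error or timeout on a fault trial, against 5 cents for a correct response within 800 ms, and explain that rule identically to all groups. My only check would be a brief pilot confirming that accuracy under this deadline is comfortably above chance for both faults and orders. I am confident this scoring fits the console, although equal monetary incentives need not produce equal distraction.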